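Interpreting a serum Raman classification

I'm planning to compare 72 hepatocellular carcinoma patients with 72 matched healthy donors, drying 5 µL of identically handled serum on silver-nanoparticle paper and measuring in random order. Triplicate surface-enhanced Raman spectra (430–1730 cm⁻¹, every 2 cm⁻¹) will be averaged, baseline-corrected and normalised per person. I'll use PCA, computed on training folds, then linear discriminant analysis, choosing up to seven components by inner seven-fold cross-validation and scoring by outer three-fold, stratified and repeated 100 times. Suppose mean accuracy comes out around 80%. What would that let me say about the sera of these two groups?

With 651 variables and 144 people, the first thing to ask is whether the classifier could reach 80% by fitting noise. Your design closes that route: replicates are averaged per person, preprocessing shares nothing between people, and PCA and tuning never see the outer test fold. Meaningless labels would score about 50%, give or take roughly four or five points, so 80% is far beyond chance.

Then there is what the measurement does to serum. Paper contributes background and wicks components unevenly, drying concentrates salts and protein, and silver varies between spots. To fake your result, these effects would have to follow diagnosis, which is unlikely with identical handling and random order. They should mostly add noise.

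The silver also selects what you see. Strongly adsorbing small molecules, such as uric acid and hypoxanthine, tend to dominate serum spectra and compete for the surface. After normalisation, a stronger band therefore means a larger share of the signal, and not necessarily a higher concentration. That limits the chemical interpretation without undermining the discrimination.

You could say that the two groups' sera differ systematically in their surface-enhanced Raman profiles, enough to classify about four in five new people from comparable populations under this protocol. A rough 95% interval is 73–87%, since the 100 repeats reuse the same people. You couldn't yet call the difference cancer-specific, because cirrhosis, impaired liver function or treatment may contribute. That claim would need a comparison with liver disease patients who have no tumour.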